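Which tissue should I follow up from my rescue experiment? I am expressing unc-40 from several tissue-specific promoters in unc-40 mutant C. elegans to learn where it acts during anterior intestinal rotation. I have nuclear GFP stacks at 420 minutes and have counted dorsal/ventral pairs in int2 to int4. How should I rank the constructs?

Ranking those counts could credit an inactive construct with rescue, because nuclei can lie dorsal and ventral in rings that never turned. Reimage every line, including mutant controls, with contrasting intestinal and general membrane reporters. In cross-section, require both cell boundaries to move the same way off the midlines, marked by ventral neurons and dorsal hypodermis, leaving dorsal and ventral cells. Track the original right cell from before rotation, since mutant int2 sometimes turns backwards. Then rank constructs, ring by ring, on clockwise rotation viewed from the anterior.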